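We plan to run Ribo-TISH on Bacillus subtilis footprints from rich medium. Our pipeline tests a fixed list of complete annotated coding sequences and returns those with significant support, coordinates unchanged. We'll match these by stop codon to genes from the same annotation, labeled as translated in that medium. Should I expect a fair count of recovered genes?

Silent genes being counted as misses is the obvious worry, but your labels come from the same growth condition.

What made me pause was identifying a whole interval by one end. That overcounts whenever pieces can carry the same endpoint as the whole. When Ribo-TISH searches bacterial data freely, it mostly reports short fragments within genes, so a shared stop doesn't establish recovery. You would then require 70% reciprocal overlap and compare looser and stricter cutoffs.

For that to happen, though, the caller must be free to choose an internal start. Yours can only accept or reject complete genes, from the very annotation your labels use. Every match is therefore full length. Expect a fair count, and go ahead with stop matching.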